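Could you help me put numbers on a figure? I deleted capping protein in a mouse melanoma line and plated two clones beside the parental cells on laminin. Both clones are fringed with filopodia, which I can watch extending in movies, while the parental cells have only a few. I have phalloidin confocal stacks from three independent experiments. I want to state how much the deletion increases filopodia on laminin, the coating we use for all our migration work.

You can quantify the images you have. The coating becomes a concern when strongly attached knockouts, such as fibroblasts on fibronectin, fill with stress fibers and show no extra filopodia. That negative result has to be checked on weakly adhesive surfaces. Your clones already grow abundant filopodia on laminin, so the phenotype is in plain view on the surface you care about.

First hide the genotype labels and check that the cell edges are not saturated, because knockouts can stain much more brightly. Project each stack to include protrusions that rise off the coverslip. For isolated cells, record the number of filopodia and their lengths from edge to tip, using one scoring rule throughout.

Within each experiment, subtract the parental mean from the mean for each clone. Report the average of those differences and its confidence interval, with experiments as replicates and the clones shown separately. Your movies support calling the structures filopodia, since they show outward growth. Put "on laminin" in the conclusion, and the figure needs no further coatings.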